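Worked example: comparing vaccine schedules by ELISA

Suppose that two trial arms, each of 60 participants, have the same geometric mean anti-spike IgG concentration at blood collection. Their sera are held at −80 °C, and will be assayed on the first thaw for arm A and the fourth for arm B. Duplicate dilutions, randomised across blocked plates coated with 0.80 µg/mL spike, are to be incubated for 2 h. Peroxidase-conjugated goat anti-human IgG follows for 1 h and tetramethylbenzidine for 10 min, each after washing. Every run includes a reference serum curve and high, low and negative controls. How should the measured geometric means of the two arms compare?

Thaw history differs systematically between the arms, so any loss of antibody on refreezing would lower arm B, and randomising plate positions would not correct it. However, IgG is a robust protein, and the abundant other proteins in serum help protect it. Three additional cycles from −80 °C should change binding by a few percent at most. That is below ordinary assay variation and much smaller than the severalfold spread usual between vaccinees. Both arms otherwise share the same plates, reagents and reference curve. The measured geometric means should therefore be essentially equal, with a B-to-A ratio close to 1 and only the usual measurement scatter.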